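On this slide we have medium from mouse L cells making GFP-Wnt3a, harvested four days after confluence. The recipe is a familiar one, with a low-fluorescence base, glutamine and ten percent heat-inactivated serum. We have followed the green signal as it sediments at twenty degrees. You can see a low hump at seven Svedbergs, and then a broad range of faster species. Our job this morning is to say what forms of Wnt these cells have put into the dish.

Start by asking what happened to the serum. Ours was held at fifty-six degrees, which weakens its ability to supply working afamin, Wnt3a's carrier. That predicts our low seven-Svedberg hump, so don't blame the cells. Repeat the culture with one lot three ways: unheated, heated, and heated plus purified afamin. Compare areas, since heights mislead, and look for the hump to recover when intact afamin is present.

Will the faster species vanish? No, they will still hold roughly half the signal. And they aren't simply debris. They apparently still signal, and Frizzled8's Wnt-binding domain can pull them apart.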